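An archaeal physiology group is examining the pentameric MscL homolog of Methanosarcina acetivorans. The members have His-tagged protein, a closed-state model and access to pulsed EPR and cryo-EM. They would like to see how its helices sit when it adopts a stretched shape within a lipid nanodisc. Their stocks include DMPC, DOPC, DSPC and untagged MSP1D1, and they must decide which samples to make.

**1. Which lipid deserves priority, and why?**

DSPC deserves the first attempt. It is tempting to pair a channel that flattens with the thinnest bilayer, but a lipid's behavior in bulk is an unreliable guide to its behavior in discs. E. coli MscL remains closed in DMPC or DOPC discs and tends to expand in long, saturated DSPC. One proposal is that DSPC underfills the scaffold, so the lipids spread and pull on the protein. Cold alone is insufficient, because chilling DMPC discs does not produce expansion. Neither the mechanism nor transfer to other channels is established, so the group should include a DOPC control.

**2. How should the discs be made?**

The group should confirm that MSP1D1 leaves space for several rings of lipid, bearing in mind that larger scaffolds may assemble less reliably. Lipid is dissolved in buffer with 20 mM cholate and 0.05% DDM, and channel, scaffold and lipid are mixed in molar proportions of 1:1:80. After 40 minutes at room temperature, roughly 30 degrees below DSPC's melting point, detergent is adsorbed onto beads overnight at 4 °C. Nickel affinity then captures loaded discs. Heating or topping up the lipid might relieve the desired tension, though that remains untested.

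**3. How can they tell whether it worked?**

They should begin with DEER, labeling a moving helix without disrupting function. Each state gives two distances, and lower pump efficiency limits multispin artifacts. With the observed distribution P and simulated closed distribution Q each summing to one, they compute the overlap Σ√(PQ) and earth mover's distance Σ|F_P − F_Q|Δr, where F denotes cumulative probability and Δr the bin width. Consistently smaller overlap and larger distance than the control justify extensive imaging. Classification should start without symmetry and look for squat particles with broader pores. Extra deuterium uptake near the pore entrance would corroborate expansion, although it would not establish full opening.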